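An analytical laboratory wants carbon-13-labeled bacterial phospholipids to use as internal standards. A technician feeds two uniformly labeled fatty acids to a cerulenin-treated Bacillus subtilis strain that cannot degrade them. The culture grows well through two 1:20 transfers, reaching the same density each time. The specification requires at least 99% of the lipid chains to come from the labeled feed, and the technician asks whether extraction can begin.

Question 1. Do the transfer records show that the batch meets its specification?

They do not. Dilution leaves 1/400 of the original chains, suggesting 99.75% replacement, but this assumes that cerulenin halted all synthesis at once. Native chains can take far longer to disappear, possibly because some synthesis continues while cells adapt. Vigorous growth cannot settle the matter.

Question 2. How should the technician decide when to extract?

He should examine fatty acid methyl esters by GC/MS after every transfer, counting both unsupplied species and unlabeled versions of the supplied ones. Extraction can begin when these total 1% or less, and the final extract should be checked too. Each transfer also needs a parallel tube containing cerulenin without fatty acids. Growth in it reveals failed inhibition, although no growth does not prove that synthesis is zero.

Question 3. How much labeled feed should he set aside?

He should reserve enough for five to eight transfers in all, covering adaptation as well as clearance. This allowance is weakly established and may shift with strain or medium, so his measurements take precedence.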